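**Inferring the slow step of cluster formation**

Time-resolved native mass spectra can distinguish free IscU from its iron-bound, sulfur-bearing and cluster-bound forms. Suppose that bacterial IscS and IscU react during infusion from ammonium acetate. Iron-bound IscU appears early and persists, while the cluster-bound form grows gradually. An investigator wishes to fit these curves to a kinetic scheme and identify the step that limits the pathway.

A fitted scheme describes the reaction in the solution that was sprayed. Because acetate inhibits IscS, an apparent wait for sulfur may be imposed by the buffer. The mechanism of inhibition is unproven, and its effect on assembly need not equal its effect on desulfurase activity, so no fixed factor can correct the curves.

The measurements should be repeated in deoxygenated 200 mM ammonium formate at pH 8.0. A suitable mixture contains 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, started with 0.2 µM IscS.

Formate also slows assembly, though less severely. Before any fitting, the reaction is therefore monitored anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. After normalization as ε = A/(IscU concentration × path length), the ratio of initial slopes estimates the remaining inhibition. Modeling can proceed once cluster growth by MS agrees with the optical formate trace. Even then, the inferred slow step applies to formate and may differ in cells.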